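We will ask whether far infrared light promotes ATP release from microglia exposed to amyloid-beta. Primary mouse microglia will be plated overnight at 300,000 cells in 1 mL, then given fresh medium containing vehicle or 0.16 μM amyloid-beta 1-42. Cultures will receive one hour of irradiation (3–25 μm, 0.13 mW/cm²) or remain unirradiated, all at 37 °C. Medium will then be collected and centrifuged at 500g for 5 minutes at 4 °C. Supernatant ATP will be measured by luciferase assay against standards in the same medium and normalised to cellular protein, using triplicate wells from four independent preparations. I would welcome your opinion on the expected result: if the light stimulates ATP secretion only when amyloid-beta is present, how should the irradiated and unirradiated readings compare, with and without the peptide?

I start with what the assay measures, which is the ATP remaining after an hour of release and breakdown. Microglia carry ectonucleotidases, and changing the medium can itself trigger a burst of release. However, all four groups get the same change and incubation, and with similar breakdown rates, greater sustained secretion still gives a higher concentration. Breakdown would hide the effect only if the extra release were brief and early, or the remaining ATP fell below detection. Luciferase is sensitive enough that I would mainly expect an underestimate of total release.

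I also wonder about heating, because water absorbs these wavelengths well within the depth of the medium. The dose is about 0.47 J/cm², so a well of roughly 2–4 cm² receives 1–2 J. That would warm 1 mL by less than about half a degree even with no heat loss, and by much less in practice. The absorption would make me cautious about claiming that photons act directly on the cells, but warming this small is unlikely to distort the comparison.

Could the ATP come from damaged cells instead? A little lysis can contribute a lot, but an hour with 0.16 μM peptide and such weak irradiation is unlikely to cause much. The gentle spin removes floating cells, and peptide exposure is matched between the irradiated and unirradiated wells.

If the light stimulates secretion only in the presence of amyloid-beta, I therefore expect more ATP per unit protein in irradiated than in unirradiated peptide-treated cultures, and about equal readings in the two vehicle groups. Amyloid-beta alone may shift the baseline, so the two unirradiated groups need not match. The supporting result is an irradiation-by-peptide interaction, with a positive light effect in the presence of peptide and essentially none without it.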